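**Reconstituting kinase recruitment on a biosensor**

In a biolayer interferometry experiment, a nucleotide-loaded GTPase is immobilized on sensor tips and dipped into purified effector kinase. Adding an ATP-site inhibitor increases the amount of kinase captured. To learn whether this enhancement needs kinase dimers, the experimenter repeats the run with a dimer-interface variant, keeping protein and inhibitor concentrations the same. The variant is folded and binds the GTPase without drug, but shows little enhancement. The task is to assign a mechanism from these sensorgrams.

The sensor reports captured protein and does not reveal how much of the kinase contains inhibitor. An interface substitution can lower drug affinity several-fold, probably through conformational coupling to the pocket. Normal folding and GTPase binding do not exclude this. For simple binding, occupancy is D/(D + K), where D is free drug and K is its apparent dissociation constant in the assay buffer. When D equals the wild-type K, a fivefold affinity loss cuts occupancy from one half to one sixth. Most of the enhancement could vanish for that reason alone.

The variant must therefore be validated for every inhibitor used.

1. **Measure drug binding first.** Determine the Kd of a fluorescent ATP-site tracer for each protein, displace it with inhibitor, and calculate Ki = IC50 / (1 + [tracer]/tracer Kd). If the IC50 approaches the protein concentration, repeat with less protein, since depletion makes different affinities look alike.

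2. **Measure dimers with drug present.** Use a solution method such as analytical ultracentrifugation at the protein and drug concentrations of the sensor experiment. Some inhibitors can dimerize a weakened interface.

3. **Titrate the readout.** Extend the inhibitor range by at least the measured affinity loss. Calculate variant-to-wild-type ratios for Ki, dimerization EC50 and capture EC50, and compare unnormalized plateaus.

4. **Interpret the results together.** With binding preserved and dimers abolished, lost enhancement supports dependence and retained enhancement supports independence. Weaker binding confounds a loss unless both proteins are demonstrably saturated. Persistent dimers make retained enhancement inconclusive.

5. **Seek corroboration.** Test whether a dimer-strengthening substitution increases capture without drug, and whether dimerization and capture potencies correlate across inhibitors. Neither observation proves necessity.

Finding weaker binding does not show that it accounts for the whole loss. If no variant passes both the binding and dimer controls, report the sensorgrams and leave the mechanism open.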